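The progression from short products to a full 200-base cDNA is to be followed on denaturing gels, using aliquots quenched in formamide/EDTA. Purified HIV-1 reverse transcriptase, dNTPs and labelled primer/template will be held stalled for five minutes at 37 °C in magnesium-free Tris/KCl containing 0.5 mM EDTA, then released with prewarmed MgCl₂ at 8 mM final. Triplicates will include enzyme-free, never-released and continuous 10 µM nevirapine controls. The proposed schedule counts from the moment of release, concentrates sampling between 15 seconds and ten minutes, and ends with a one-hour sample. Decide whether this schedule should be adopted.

Counting from release is valid if nothing is extended during the hold and synthesis starts promptly afterwards. Reverse transcriptase needs a divalent metal for catalysis, and 0.5 mM EDTA should sequester traces carried in with the reagents. The never-released control would expose any leakage. On release, that EDTA can take up only about 0.5 mM of the 8 mM magnesium, leaving plenty even after binding by ordinary dNTP concentrations. Metal binding is fast relative to 15 seconds, and prewarming avoids a temperature lag.

A held reaction does differ from one started by adding enzyme, because the polymerase has had five minutes to bind the primer/template. That helps synchronize the first extensions, which suits the aim of watching products lengthen. Some activity could be lost at 37 °C, but five minutes is a mild exposure, and all aliquots from a reaction share it. The nevirapine control has drug present throughout, so it undergoes no washout or late addition that would shift its starting time relative to the uninhibited reaction. Some residual extension there would be compatible with the way the drug slows catalysis. Early and late aliquots also spend different times in the quench, but formamide and EDTA together denature the enzyme and remove its metal, so waiting should not lengthen the products.

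The remaining issue is whether the window fits the reaction. At net rates of roughly one to several nucleotides per second, allowing for pausing and rebinding, 200 bases take from tens of seconds to a few minutes. Sampling densely from 15 seconds to ten minutes should catch short products, paused intermediates and the accumulation of full-length cDNA. If template structure slows things further, the one-hour sample shows whether the intermediates eventually finish, while the enzyme-free control reveals background degradation of the labelled primer.

Adopt the schedule as proposed, with magnesium addition as time zero.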